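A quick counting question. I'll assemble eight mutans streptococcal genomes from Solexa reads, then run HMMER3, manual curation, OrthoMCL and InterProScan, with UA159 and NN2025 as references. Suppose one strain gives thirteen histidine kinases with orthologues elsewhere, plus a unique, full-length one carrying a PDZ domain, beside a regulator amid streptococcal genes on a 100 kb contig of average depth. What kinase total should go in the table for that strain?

The count turns on whether the unique kinase really belongs to this strain. PDZ domains are familiar from animal proteins, so human or other foreign DNA in the library is worth considering. However, bacteria also have PDZ domains, including in the streptococcal protease HtrA, while humans lack classical two-component sensor and regulator pairs.

The amounts argue against contamination from any source. A mutans streptococcal genome is roughly 2 Mb, so this contig represents about 5% of it and should hold around a hundred genes. At an illustrative 100-fold depth, the library contains about 200 Mb of sequence. Even if a tenth were human, those 20 Mb spread over 3,000 Mb would give less than 0.01-fold coverage, over ten thousand times below the genome average. A bacterial contaminant contributing 1% of reads would reach only about onefold. To assemble at average depth, it would need roughly as many genome copies as the intended strain, which would conspicuously enlarge the assembly and duplicate its housekeeping genes. A foreign fragment would also need false joins on both sides to land amid streptococcal genes, and would have to fall beside a regulator by coincidence.

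The other way to overcount is for one gene to be split by the assembly, leaving a fragment that OrthoMCL treats as unique. That does not fit a full-length kinase, roughly 1 to 2 kb long, lying within a long contig. Having no orthologue in the other nine genomes is readily explained by horizontal acquisition or differential loss, and an acquired gene still counts as part of the genome.

The table should list 14 histidine kinases for this strain: thirteen with orthologues and one that is strain-specific among the genomes compared. A footnote can record its predicted PDZ domain and adjacent regulator.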